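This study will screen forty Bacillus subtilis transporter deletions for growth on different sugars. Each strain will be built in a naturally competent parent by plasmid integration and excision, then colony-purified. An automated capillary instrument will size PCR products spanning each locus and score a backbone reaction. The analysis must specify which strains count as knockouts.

Inclusion will also require evidence that the gene is absent from the entire genome. This construction can leave a copy elsewhere, which neither planned reaction excludes, although evidence is thin and the frequency unknown. Our first test will be PCR with both primers inside each deleted sequence, avoiding regions shared among transporters. Parental DNA must amplify, a no-template well must stay blank, and every strain must yield an unrelated control product. Positive strains will be restreaked and retested from fresh DNA. Only strains with correct junctions, no backbone and no internal peak will enter the growth analysis.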